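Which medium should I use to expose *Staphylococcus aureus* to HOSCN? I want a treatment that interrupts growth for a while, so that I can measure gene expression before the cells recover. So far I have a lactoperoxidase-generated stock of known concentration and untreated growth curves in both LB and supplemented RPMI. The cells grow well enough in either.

Most people would reach for RPMI, reasoning that rich broth will mop up the oxidant. For HOSCN, that prediction comes out backwards, so begin with LB. With strain COL, expect about 135–250 µM to hold growth back for one to two hours in LB before the usual rate resumes. In RPMI with iron and glutamine, even the top of that range does little. Because enzymatic stocks are dilute, you may be unable to add enough to compensate.

Split three independent LB cultures at an OD540 of 0.5. Give them roughly 0, 95, 135, 175, or 250 µM fresh, enzyme-free HOSCN, equalize the volumes with buffer, and read the OD for four hours. Around 175 µM usually suits a 30-minute harvest. Plate samples to make sure that viable counts at harvest have not dropped below their starting level.

The reason for the difference is unknown, and the evidence covers only one strain. You can check yours by giving the highest dose, from a single batch, to cultures in both media.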